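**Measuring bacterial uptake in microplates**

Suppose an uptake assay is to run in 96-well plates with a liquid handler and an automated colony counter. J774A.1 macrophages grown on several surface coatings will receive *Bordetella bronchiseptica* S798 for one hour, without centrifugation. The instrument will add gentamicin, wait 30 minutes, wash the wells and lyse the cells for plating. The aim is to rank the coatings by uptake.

Establish the antibiotic concentration before programming the run. The customary 100 µg/mL can leave S798 alive, and informal experience puts complete killing in half an hour at roughly 1 mg/mL. Since the macrophages yield only about one bacterium per ten thousand added, slight extracellular survival could reorder the coatings. A colony counter cannot tell the two sources apart.

Dispense the full inoculum into cell-free wells of assay medium containing 0, 0.1, 0.3 or 1 mg/mL gentamicin. After 30 minutes, collect and wash the bacteria. Plate enough to detect far fewer than your smallest intracellular count. A dose passes if it gives no colonies while the untreated sample grows, although this does not exclude survivors attached to cells. In the assay itself, measure lactate dehydrogenase (LDH) in the medium before lysis, because leaky macrophages admit gentamicin.

Why should this organism need so much drug? The cause has not been established, but choosing a dose does not depend on knowing it. Program the lowest passing concentration, and rank only coatings whose LDH stays near that of uninfected wells.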